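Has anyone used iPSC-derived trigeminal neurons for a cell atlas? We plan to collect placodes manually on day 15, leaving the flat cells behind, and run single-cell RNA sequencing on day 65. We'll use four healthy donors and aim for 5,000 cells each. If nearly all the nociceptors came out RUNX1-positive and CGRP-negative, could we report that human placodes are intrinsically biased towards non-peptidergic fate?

Best answer: You'd be calling a trait intrinsic after changing the cells' surroundings. Developing cells respond to their neighbours, so an isolated population shows what it becomes in isolation, which may be only one of its options.

Picking trigeminal placodes produces just the profile you describe. The flat cells probably keep them peptidergic through a signal nobody has identified. All four donors could agree, and you would still be attributing a consequence of handling to the lineage.

Include cultures replated with their flat cells, where you should expect mostly CGRP-positive neurons. Split each differentiation on day 15, and dissociate one portion in its entirety with Accutase. Seed it at 200,000 total cells/cm² on Matrigel with 2 µM forskolin, and use the same coating and medium for the picked portion. Then separate the neurons computationally after sequencing.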